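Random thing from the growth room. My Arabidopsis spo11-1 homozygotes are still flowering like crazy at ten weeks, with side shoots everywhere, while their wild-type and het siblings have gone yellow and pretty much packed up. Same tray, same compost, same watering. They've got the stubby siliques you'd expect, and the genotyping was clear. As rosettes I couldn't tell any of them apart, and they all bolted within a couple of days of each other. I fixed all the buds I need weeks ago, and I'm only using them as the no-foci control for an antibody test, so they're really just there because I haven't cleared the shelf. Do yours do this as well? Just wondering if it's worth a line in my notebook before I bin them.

That's normal for spo11-1, and for sterile Arabidopsis generally. Once a fertile plant has set enough seed, signals from the developing fruits help shut down its inflorescences, and it senesces. This is usually called global proliferative arrest. Your homozygotes set so little seed that the stop comes much later, so they keep flowering and branching. You can get much the same effect in wild type by continually snipping off the young siliques.

The identical rosettes and bolting dates fit nicely, because the difference only appears once seed starts to set. The hets finish with the wild types because one working copy is enough for fertility.

It's worth one line, something like "spo11-1 homozygotes still flowering and branching at ten weeks, wild-type and het siblings senescent, bolting dates similar, consistent with low seed set." It needs no follow-up and has no bearing on the buds you fixed weeks ago.

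Before you clear the shelf, collect seed from a genotyped het if you need more stock, since the few seeds from homozygotes are often aneuploid. And if you haven't run the antibody test yet, keep one or two mutants until you have. Some antibodies work poorly after ethanol and acetic acid fixation, and those plants are a handy source of fresh buds for a paraformaldehyde prep, though you'd need some flowering wild type alongside. Otherwise, go ahead and bin them.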